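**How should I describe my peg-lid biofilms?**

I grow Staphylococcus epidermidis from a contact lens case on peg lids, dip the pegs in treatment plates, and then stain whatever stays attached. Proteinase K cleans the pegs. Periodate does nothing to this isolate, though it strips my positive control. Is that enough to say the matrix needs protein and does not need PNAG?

You have shown only that protein contributes. A biofilm can need PNAG as well and still survive periodate, probably because the sugar backbone stays connected. That applies on pegs too, however well your control responds.

Dip washed pegs in the PNAG-cleaving enzyme dispersin B (20 µg/ml, 30 minutes, 30°C) and compare them with buffer-only pegs. If it also removes biofilm beyond replicate variation, call the matrix mixed. Labs differ here, and some never see periodate fail, so run periodate alongside to check your setup. For now, leave PNAG undetermined.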